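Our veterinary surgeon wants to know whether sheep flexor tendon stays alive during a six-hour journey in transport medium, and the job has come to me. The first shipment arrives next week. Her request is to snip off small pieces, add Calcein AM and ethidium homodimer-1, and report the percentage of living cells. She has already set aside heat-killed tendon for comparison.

I also need freshly dissected tendon from every sampled region. In dense disc annulus, calcein can miss living cells while ethidium still stains, so even small healthy pieces read a few percent viable instead of about 90%. Tendon might behave similarly, and killed tissue would look correct regardless. If my fresh pieces read below roughly 85%, I will try 1 mg/mL Collagenase P for 1 hour at 37°C before staining. That recipe comes from bovine discs, so I must revalidate it with both controls. If fresh tendon already stains well, I can skip digestion.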